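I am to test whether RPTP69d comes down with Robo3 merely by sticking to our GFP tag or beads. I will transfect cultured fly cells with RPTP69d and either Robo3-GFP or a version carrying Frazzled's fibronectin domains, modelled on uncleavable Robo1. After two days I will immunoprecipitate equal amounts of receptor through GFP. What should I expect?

A wholesale domain exchange makes me pause, since it can disturb more than its designer intended. This one leaves Robo3 cleavage unchanged while removing detectable RPTP69d binding and the resulting increase at the surface. If I were attributing a signalling defect to shedding, I could be badly misled.

But I am asking only about the tag and beads, and those are identical in both samples. Whatever else the swap disturbs, sticky beads or GFP would still collect RPTP69d.

I expect RPTP69d with wild type and none detectable with the chimera, which would exclude that explanation. I will use the chimera as my negative control and run the ordinary input and eluate blots.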